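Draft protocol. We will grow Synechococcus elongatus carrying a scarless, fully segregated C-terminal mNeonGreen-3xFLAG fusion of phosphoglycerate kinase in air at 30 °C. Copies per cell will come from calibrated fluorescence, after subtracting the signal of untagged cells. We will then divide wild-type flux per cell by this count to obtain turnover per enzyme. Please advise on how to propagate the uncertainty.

Comments. Pigment autofluorescence is the obvious concern, but your untagged blank deals with it.

What matters more is that the numerator and denominator come from different strains. Such a quotient assumes that the engineering needed for the measurement left the measured quantity alone. If it didn't, the result carries a bias that replicate scatter never shows.

Your denominator is probably too small. In this organism, the tag tends to leave about half the usual amount of protein, and core metabolic enzymes aren't spared. Each enzyme would seem to work twice as fast as it does, so symmetric error bars around the raw value would be centred in the wrong place. Move the estimate first, then propagate.

1. Divide the count by r, the tagged-to-wild-type abundance ratio, provisionally 0.5.
2. Carry count multipliers of at least 1.5 to 2.4 through the calculation. The evidence is thin, so also show the case of no loss.
3. For a final figure, measure r by whole-cell mass spectrometry of shared native peptides, with about four matched cultures per strain.
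4. Normalize to the bulk proteome, and combine the uncertainty in r with those of flux and fluorescence.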